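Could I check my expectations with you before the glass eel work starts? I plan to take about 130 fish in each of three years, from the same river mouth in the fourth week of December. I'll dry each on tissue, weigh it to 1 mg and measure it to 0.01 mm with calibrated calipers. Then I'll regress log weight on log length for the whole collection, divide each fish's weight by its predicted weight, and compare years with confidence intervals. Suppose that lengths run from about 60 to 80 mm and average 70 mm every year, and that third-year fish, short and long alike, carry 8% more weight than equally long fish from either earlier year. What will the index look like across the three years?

You should see about 0.975 in each of the first two years and about 1.05 in the third, so the third year will stand 8% above the others.

The regression goes through the whole collection, and a third of those fish are heavier. On the log scale, that lifts the line by a third of the difference, putting predicted weights about 2.6% above those of the earlier fish. The first two years therefore come out at 1/1.026 and the third at 1.08/1.026. The earlier values fall below one simply because the reference includes the heavier year.

Could fitting one line absorb some of the year effect? It could if the third-year fish were also longer, since their extra weight would then steepen the slope. But your years share the same length range and mean, and the gain is proportional at every length. Only the intercept moves, so the ratio between years is preserved, and short and long fish within a year should have similar indices.

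As for precision, a milligram is small against a fish of roughly 300 mg, so real variation among individuals will set the intervals. If that scatter is around 10%, as a rough guess, 130 fish gives a 95% interval of about ±0.02 on each annual mean. I'd expect the first two intervals to overlap substantially, with the third clearly above both.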